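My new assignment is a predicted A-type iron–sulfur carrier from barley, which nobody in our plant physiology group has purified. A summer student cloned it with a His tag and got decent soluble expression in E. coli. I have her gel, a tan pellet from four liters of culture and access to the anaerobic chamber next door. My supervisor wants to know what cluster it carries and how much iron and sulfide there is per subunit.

My instinct is to put the whole pellet in the chamber, but that could cost me everything. Tagged mouse ISCA1, from this same family, can drop out of solution anaerobically while keeping an almost complete, transferable [2Fe–2S] cluster in air. Its paralog ISCA2 does fine without oxygen. The cause is unknown and findings differ from lab to lab, so I have to test the barley protein itself.

First, I will divide the pellet and run two cold purifications, one in the chamber and one outside. Buffers, nickel resin and gel filtration must be the same, so that I can attribute any difference to atmosphere.

Second, and most important, I will compare UV-visible spectra, keeping the chamber sample in a sealed cuvette. Oxygen can turn [4Fe–4S] into [2Fe–2S], or shift a cluster onto different cysteines with hardly any change in iron and sulfide. I could have a brown, loaded protein and still give my supervisor the wrong answer. If the band shapes disagree, I go with the chamber. If I cannot tell, I ask for resonance Raman or Mössbauer measurements.

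Third, I will assay protein, iron and sulfide. Only if the spectra agree does recovery decide the route. Assuming they support one [2Fe–2S] per dimer, occupancy is whichever is lower, iron or sulfide per monomer, and yield is moles of soluble monomer × occupancy / 2. The larger yield wins.

Fourth, if air alone gives soluble material, I have no oxygen-free reference. I would then grow induced and uninduced cultures with ⁵⁷Fe and compare their whole-cell Mössbauer spectra to identify the cluster before lysis. My report would say that this is the form made in E. coli, which may differ from that in barley.

Finally, any transfer experiments will be anaerobic whatever I choose for purification, with DTT included for a [4Fe–4S] acceptor.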